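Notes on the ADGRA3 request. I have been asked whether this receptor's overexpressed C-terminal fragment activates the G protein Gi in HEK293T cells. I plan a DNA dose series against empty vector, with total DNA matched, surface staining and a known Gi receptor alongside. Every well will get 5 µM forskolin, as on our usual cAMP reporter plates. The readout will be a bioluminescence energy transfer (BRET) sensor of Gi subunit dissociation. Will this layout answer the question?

These readings arise when the labeled subunits of Gi move apart on activation, reducing the energy transferred between them. I should think about whether anything could cancel that change.

The cancellation I know about happens further downstream. Adenylyl cyclase, the cAMP-making enzyme that forskolin stimulates, is pushed up by Gs and down by Gi/o. In HEK293T cells at 5 µM forskolin, this fragment's two effects offset each other, and a cAMP-responsive reporter hardly moves. If I were reading that reporter, I would need several forskolin levels, with and without Gi/o blocked, before believing a flat line.

But my sensor reads Gi itself, upstream of the cyclase. Opposing effects on cAMP production are never added together in this measurement, so those extra wells have no job to do here.

For each well I will divide acceptor emission by donor emission, subtract the empty-vector ratio and plot the difference against DNA dose. A dose-dependent fall, with good surface staining and a working control, will support Gi activation. I'll set up the plate as planned.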